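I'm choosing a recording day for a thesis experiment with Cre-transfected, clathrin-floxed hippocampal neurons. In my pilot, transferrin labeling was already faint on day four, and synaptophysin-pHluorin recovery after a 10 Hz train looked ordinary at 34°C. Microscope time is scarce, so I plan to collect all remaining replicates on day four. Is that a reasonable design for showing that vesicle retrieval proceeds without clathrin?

Spend those sessions on several days instead. Your pilot fits neurons that still hold about a quarter of their clathrin, which is too little for normal transferrin uptake but enough for retrieval. At around an eighth, expect retrieval to be several times slower, including at your temperature. More day-four replicates would miss that drop.

Record daily and let staining set the endpoint, because cultures lose protein at different speeds. Calculate the fraction remaining as (Cre-cell intensity − background)/(untransfected-neighbor intensity − background), and continue until it is 0.1 or lower. Pair each recording with a transferrin assay. Set each pHluorin baseline to zero and peak to one, measure the initial decay, and plot both assays against the fraction remaining.

Should recovery stall, confirm that wild-type clathrin restores it, external acid quenches the leftover fluorescence, and other endocytic proteins are unchanged. Should it stay normal, state the depletion it tolerated without claiming independence. Not every lab finds the same dependence, so use this series to test whether it holds in your cultures.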